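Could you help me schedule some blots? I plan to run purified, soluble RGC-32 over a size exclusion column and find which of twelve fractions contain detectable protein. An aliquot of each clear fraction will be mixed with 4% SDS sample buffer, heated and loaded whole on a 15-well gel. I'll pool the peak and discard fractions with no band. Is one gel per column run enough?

Discarding material because a lane is empty makes me ask whether the preparation could have left the target behind. That requires a step in which it must be released from something else. With B cells, for example, direct SDS lysis underreports RGC-32, and weak expression can be missed unless the buffer contains 300 mM NaCl.

Your protein is already purified and dissolved, and the entire aliquot goes into the well. There is no extraction to fall short, so ordinary sample buffer is right.

Book one gel per run. Load equal volumes of the twelve fractions, a marker and some column input, take an unsaturated exposure, and pool the peak as planned.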